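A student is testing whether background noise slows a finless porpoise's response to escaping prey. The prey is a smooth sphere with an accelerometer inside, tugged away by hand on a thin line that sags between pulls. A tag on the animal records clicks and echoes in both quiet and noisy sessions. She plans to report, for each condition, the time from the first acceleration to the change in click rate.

Question 1. What would a quick analysis along these lines get wrong?

It would overstate both latencies, possibly twofold. The sensor responds as the sag disappears and the sphere rotates toward the pull, while the echo remains almost unchanged. This can take about 100 ms, comparable to the reaction itself. Integrating the signal is unreliable, since tilting mixes in gravity.

Question 2. Where should the clock start, and how is latency then found?

It should start where the echo range turns from decreasing to increasing. She should bandpass the audio at 100–250 kHz, compute the Hilbert envelope and extract a segment following each click. She then draws the segments in decibels as columns at their click times, each one inter-click interval wide, with range = sound speed × echo delay / 2. She retains trials where the sphere outpaces the porpoise and makes a sharp, unobscured V, and marks the apex. Hand picking to about 10 ms is sufficient.

Within 500 ms of that mark, she finds the proportion of interval changes that are positive in each 50 ms bin. She repeats this for 1,000 random trial pairings, applying one trial's buzz-start-to-apex delay to the other's buzz. In each condition, latency is the first bin after zero above this chance level.

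Question 3. What else must she establish before comparing conditions?

Pulls must be similarly strong, because harder ones tend to elicit large responses earlier. She measures strength as RMS acceleration, with gravity removed, for 500 ms after the first transient. Her conclusions will cover fast escapes.

That the porpoise misses the early motion is an inference, so she should measure her sensor's lead and confirm stable echo strength and slope throughout it. Also, the apex occurs only once the sphere matches the animal's speed, which can shorten the estimate. Given rounded turns or responses at or before zero, she should add latencies measured from the first slope change.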